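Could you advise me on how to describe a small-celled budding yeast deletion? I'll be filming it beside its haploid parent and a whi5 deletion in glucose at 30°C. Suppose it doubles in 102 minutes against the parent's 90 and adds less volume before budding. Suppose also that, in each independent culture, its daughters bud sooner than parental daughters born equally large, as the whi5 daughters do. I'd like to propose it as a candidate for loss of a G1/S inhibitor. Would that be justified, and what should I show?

At a given birth size, wild-type budding yeast daughters spend nearly the same average time in G1 across media giving doubling times of 86–124 minutes. Slower growth therefore yields less added volume and a smaller cell at budding. That is why smallness and low gain, with nothing else, cannot support an inhibitor claim.

Your scenario includes something else: daughters reproducibly bud earlier than parental cells of the same birth size. Slow growth predicts the reduced gain, but it does not predict that. Your reading is the right one, and I would document it as follows.

1. Follow at least 300 daughters per strain, since you are confirming a hit. Record birth volume, budding volume and the minutes between them.
2. For mutant and parent, find the birth-size interval holding 80% of each strain's daughters. A workable way to match sizes is to cut the overlap into ten bins of equal width.
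3. In each bin, subtract the parent's median G1 duration from the mutant's. Average the ten differences. A negative value means earlier budding.
4. Repeat with ln(budding volume / birth volume). This should also come out negative. A short G1 with normal gain would probably be a false hit, whereas the two reductions together suggest a missing inhibitor.
5. Analyse the whi5 deletion in the same way, so readers can see how loss of a known inhibitor looks in your hands.
6. Plot duration and gain against birth size for all three strains, show the independent cultures, and give the doubling times in the legend.

The mutant's somewhat slower growth may contribute to its low gain, so lead the figure with the timing panel. With the results you describe, go ahead and present the strain as a candidate for loss of a G1/S inhibitor.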